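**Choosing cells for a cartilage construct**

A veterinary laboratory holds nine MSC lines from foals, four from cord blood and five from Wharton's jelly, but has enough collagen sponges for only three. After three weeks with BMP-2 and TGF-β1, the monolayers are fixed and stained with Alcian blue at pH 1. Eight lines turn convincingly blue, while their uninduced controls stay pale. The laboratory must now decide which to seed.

Score where the stain lies before how much there is, and count only extracellular matrix. Poor cartilage formers can look as blue as good ones while holding the dye inside their cells. Before any extraction, examine coded wells at 10× and 20× in brightfield and phase contrast. Blue cell bodies with clear gaps earn nothing, however dark. Advance lines whose blue between and beyond cells reproducibly exceeds their controls. The evidence for this screen is qualitative, so confirm with safranin O and type II collagen after 28 days in the sponges.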